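Add ATP to the kinase aPKC, isolated on beads with its substrate, and the pair separates within minutes. Regulators of release therefore look dispensable. Yet isolation has probably removed a bound ADP molecule, whose slow departure is the very step that they accelerate.

Yeast stress granules offer a related trap. After mild heat, a protein visible in clusters inside cells can be missing from granules collected by centrifugation, although standard markers remain. Its attachment probably fails when the cells are broken. In each case, handling seems to erase a delicate association while sturdier ones persist.

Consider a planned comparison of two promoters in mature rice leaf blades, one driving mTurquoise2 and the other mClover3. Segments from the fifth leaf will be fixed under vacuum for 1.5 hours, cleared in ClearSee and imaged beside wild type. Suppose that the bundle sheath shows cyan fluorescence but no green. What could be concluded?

The comparison sends two different molecules through one extraction. Wherever that happens, the more vulnerable can vanish while its companion makes the sample look sound. Here mTurquoise2 corresponds to the granule markers, and mClover3 to the missing protein. One could conclude that the first promoter is active, but calling the second silent would be unjustified. Wild type reveals only background and cannot expose a loss.

In cleared rice, 1.5 hours of fixation suffices for mTurquoise2 but not for mClover3, possibly because fixative penetrates poorly. Unlike ADP, the reporter cannot be reloaded, so it must be secured in advance. Scrape the adaxial surface two or three times, then fix for three hours in 4% formaldehyde, cycling the vacuum five times at first and then every 15 minutes. Before interpreting any blank, confirm that a known mClover3-positive leaf stays bright through clearing.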